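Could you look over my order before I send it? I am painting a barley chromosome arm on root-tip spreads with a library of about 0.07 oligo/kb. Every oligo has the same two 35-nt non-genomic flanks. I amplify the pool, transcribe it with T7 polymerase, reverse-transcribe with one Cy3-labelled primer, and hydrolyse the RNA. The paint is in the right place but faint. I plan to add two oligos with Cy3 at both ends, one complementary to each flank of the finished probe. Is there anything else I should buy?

Your two secondaries are the right order. More are needed when a probe contains both strands, as a PCR product used directly does. The opposite strand then brings two further flank sequences to the chromosome, and those remain empty unless the reverse complements of the secondaries are included. Your reverse transcription and RNA hydrolysis leave just one strand, so two secondaries cover every flank. Their complements would have no probe site to bind and could only pair with the useful oligos.

Go ahead as follows.

1. Write out the flanks as they read in the cDNA, and confirm that each secondary is complementary to that strand.
2. Leave off the 2 nt nearest the genomic segment to make room for the dye, giving two 33-mers.
3. Add both to the hybridization mix with the probe, denature, and apply to the denatured slide.
4. Incubate overnight at 37°C and wash normally.

Each probe molecule can now carry up to five dyes, although the real gain may be less than fivefold. Photograph a slide without secondaries at the same exposure, and adjust the amount against background.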